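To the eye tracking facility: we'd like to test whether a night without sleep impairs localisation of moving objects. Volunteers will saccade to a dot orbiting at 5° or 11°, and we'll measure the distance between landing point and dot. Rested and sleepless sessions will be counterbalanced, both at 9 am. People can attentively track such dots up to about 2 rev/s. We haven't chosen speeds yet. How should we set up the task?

Time of day would be the usual confound, but your matched morning sessions deal with that.

Be careful with the tracking figure, since it describes a different performance from the one you'll record. If a response is already struggling under conditions that perception tolerates, the score largely reflects the response.

Saccades are such a case, for reasons still unclear. At 2 rev/s on your outer orbit, even rested volunteers would cover little more than half the distance, with much more scatter. That could bury a sleep effect, or let a change in eye movement control pass for poorer localisation.

We recommend choosing speeds by gain, the saccade's amplitude as a fraction of the radius. It declines well before tracking does, apparently with linear speed. Allowing 0.85 gives a ceiling of about 20°/s. Divide that by each circumference to get 0.64 rev/s at 5° and 0.29 rev/s at 11°, or use 0.29 for both if rates must match. Book a pilot with stationary dots and speeds around the ceiling. We'll blank the dot at saccade onset, retain short saccades, and revise the limits from your volunteers' gains.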